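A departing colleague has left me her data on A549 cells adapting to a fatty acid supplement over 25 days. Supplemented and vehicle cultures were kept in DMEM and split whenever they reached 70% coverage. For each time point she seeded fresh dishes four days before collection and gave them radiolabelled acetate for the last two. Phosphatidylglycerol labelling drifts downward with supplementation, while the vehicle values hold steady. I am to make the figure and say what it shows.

A slide in phosphatidylglycerol over 25 days sounds familiar, because A549 cells do that unaided when left in one dish. Such cultures become crowded, lose metabolic activity and start dying, even as their lipid stores make them look differentiated. Had she plated only once, I would distrust the late points.

However, she kept splitting them before confluence, and every measured dish was four days old. Only the exposure grew longer. The flat vehicle series fits with that, so I can treat this as a normal treatment time course and keep every point.

I will subtract background from the phosphatidylglycerol band counts, divide by cell protein, and plot both groups against days of supplementation. Beneath that I will show each supplemented value relative to its same-day vehicle, with the spread across independent cultures. Total lipid incorporation goes in a neighbouring panel to show whether the change is selective. If the trend survives normalisation, my caption will say that continued supplementation reduces acetate incorporation into phosphatidylglycerol.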